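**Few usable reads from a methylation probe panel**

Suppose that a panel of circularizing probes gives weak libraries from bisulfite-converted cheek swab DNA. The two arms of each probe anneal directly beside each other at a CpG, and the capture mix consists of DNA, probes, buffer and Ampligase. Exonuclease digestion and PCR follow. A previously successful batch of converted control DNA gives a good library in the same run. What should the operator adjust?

**Likely area of fault.** Look first at the amount and quality of the swab DNA.

**Reasoning.** Poor inversion probe libraries can involve the dNTP level when Stoffel fragment has to fill a gap of about 100 bases in converted DNA before Ampligase closes it. There, 500 nM can give a lower proportion of reads with inserts than 5–50 nM, although experience varies among labs. These probes have adjacent arms and are closed by ligase alone. The capture has no fill step and no dNTPs to adjust, so ordinary ligation troubleshooting applies. The successful control indicates that the shared probes, enzymes and PCR reagents are working.

**Remedy.**

1. Measure the swab DNA after conversion with an assay suited to single-stranded DNA, since conversion and cleanup can lose much of the input.
2. Repurify samples that may carry salt or ethanol from cleanup.
3. Extract and convert fresh material if the DNA is scarce or badly degraded.
4. Repeat the usual ligation with sample input matched to the control, leaving the PCR recipe as it is.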